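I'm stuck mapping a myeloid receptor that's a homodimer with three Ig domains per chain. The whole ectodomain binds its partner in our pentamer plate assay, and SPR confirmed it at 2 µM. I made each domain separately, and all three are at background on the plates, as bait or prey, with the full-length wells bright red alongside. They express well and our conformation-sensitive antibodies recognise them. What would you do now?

I'd run all three domains by SPR before cloning anything. An isolated domain of a homodimer can be negative as both bait and prey yet retain near-intact affinity. Why is uncertain, but SPR needs no washes, and dense capture might let fragments pair again.

Capture about 150 RU of tag-only reference on a streptavidin chip, and molar equivalents of each biotinylated domain and full-length. Inject freshly gel-filtered monomeric partner at 0.2 to 20 µM. Saturable, specific binding with a KD near full-length places the main site in that domain, though dimerisation may still matter. Retest negatives at higher density with a matched reference.

If all three stay negative, the site may span adjacent domains, since good expression and antibody recognition argue against misfolding. Make D1-D2 and D2-D3, keeping the natural linker and a few native residues beyond the outer boundaries, then test them as both bait and prey, normalised to full-length.

The partner may also need the receptor dimer. Pentamerisation adds avidity but won't necessarily recreate that geometry. Check whether you removed a stalk cysteine, and compare the ectodomain and fragments by non-reducing SDS-PAGE and SEC, ideally SEC-MALS, using versions without the pentamer tag. If binding tracks with dimerisation, restore the native stalk or try an Fc or leucine zipper fusion. I'd clone those alongside the pairs to save a round.

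Less likely, the site includes a stalk or terminal segment missing from all three constructs, or the small domains sit too close to the tag. Check your boundaries for gaps, and add a flexible spacer of about 15 residues if there isn't one.

Measure the pairs by SPR too, whatever their plate result. A KD near 2 µM means you have essentially the whole site, while much weaker binding suggests a contribution from the remaining domain or the dimer.

If neither pair binds, map within the intact ectodomain. Swap each domain for its counterpart from a non-binding relative, then mutate surface patches in those that matter, checking folding and dimerisation as you go.

Meanwhile, try your antibodies as blockers, since you already know which domains they recognise. Preincubate full-length bait with 10 to 20 µg/ml before adding prey. That could point to the right region in a day, though Fabs give a sharper answer because whole IgG can block from a distance.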